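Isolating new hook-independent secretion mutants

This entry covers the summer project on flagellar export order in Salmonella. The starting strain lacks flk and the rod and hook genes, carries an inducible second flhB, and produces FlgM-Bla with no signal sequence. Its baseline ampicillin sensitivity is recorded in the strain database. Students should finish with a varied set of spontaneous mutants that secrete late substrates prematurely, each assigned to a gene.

1. Grow at least ten separate cultures and plate about a billion cells from each, keeping flhB induced, because survivors are very rare. Start with bile-salt agar containing 15 µg/mL ampicillin, adjusted against the parent.
2. Replica-plate to eliminate background. Save both small and large colonies to preserve variety.
3. Introduce a fliP deletion into each isolate. This is the essential control, since the drug selects for periplasmic enzyme however it arrives. Continued resistance points to secY (prl), which lets Sec export the unmodified fusion, or to a deletion attaching the flgA signal peptide. As a provisional guide, expect to set aside half. Sequencing only flagellar genes would leave the secY mutants unexplained.
4. Examine fliQ, fliP and fliR in the others before considering novel regulators. A half-working pore lets FliK trigger late export with nothing assembled for it to measure, probably by delaying it.
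5. Verify pore candidates by deleting fliK and by restoring flk. Each change alone should abolish resistance.
6. If independent cultures keep yielding one allele, test whether it is recessive. If so, supply that wild-type gene as well and select again to uncover rarer classes, repeating step 3.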